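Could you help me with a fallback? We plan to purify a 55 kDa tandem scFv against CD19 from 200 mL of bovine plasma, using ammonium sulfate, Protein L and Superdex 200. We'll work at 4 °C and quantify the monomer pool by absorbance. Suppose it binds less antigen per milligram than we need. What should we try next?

Before trying to improve the binding, question the milligrams. After capture, size is your only evidence of what the pool contains. Molecules of similar size get counted together, and the total goes to whichever one you expected. On brain blots, full-length amyloid precursor protein runs almost with its secreted form, so an antibody that sees both can exaggerate secretion.

Your monomer peak is open to the same error. Foreign protein would add absorbance without adding binding, and you might abandon a good construct.

Despite the binding charts, Protein L eluates from bovine plasma can contain IgG, probably because it is so abundant. They can also hold albumin–product complexes and a kappa-chain species of about 50 kDa that follows the monomer through size exclusion.

Exchange the neutralized eluate into PBS at pH 7.2 and pass it over Protein G. IgG binds, while your fragment, having no Fc, should be in the flow-through. Check its recovery, then run Superdex. Kappa chains may remain, so silver-stain about 500 ng of each fraction on 8% nonreducing gels, and compare reduced samples. Light-chain dimers should fall to about 25 kDa while product stays near 55. Pool the cleanest fractions, omit the albumin-rich dimer shoulder, and measure binding again.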